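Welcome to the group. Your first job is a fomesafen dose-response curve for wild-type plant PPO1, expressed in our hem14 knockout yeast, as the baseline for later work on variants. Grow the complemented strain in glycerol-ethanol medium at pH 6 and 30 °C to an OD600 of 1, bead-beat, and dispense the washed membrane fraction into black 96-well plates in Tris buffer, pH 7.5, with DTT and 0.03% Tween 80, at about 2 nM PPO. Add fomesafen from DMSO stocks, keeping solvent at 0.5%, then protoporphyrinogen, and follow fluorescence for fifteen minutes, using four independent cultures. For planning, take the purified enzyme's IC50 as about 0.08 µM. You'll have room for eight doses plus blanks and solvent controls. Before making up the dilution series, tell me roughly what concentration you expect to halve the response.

The purified enzyme's IC50 should carry over unless the membrane assay changes the free inhibitor concentration or adds signal that fomesafen cannot suppress. Yeast drug efflux, the cell wall and the pH of the growth medium could matter in a growth assay, but here the compound meets washed membranes in buffer. Host PPO cannot contribute a resistant background because HEM14 is deleted.

Depletion by the enzyme is also negligible, since 2 nM PPO binds only about 1 nM inhibitor at half inhibition, against 80 nM added. Membranes and Tween micelles could sequester a neutral, greasy compound, but fomesafen is an acid with a pKa of roughly 3 and is almost entirely anionic at pH 7.5. With only 0.03% detergent, a large loss is unlikely. The DMSO is low and constant across wells.

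Protoporphyrinogen does oxidize spontaneously, which could raise the apparent floor of the curve. However, DTT and the short read limit this, washing removes most soluble oxidizing activity, and the planned blanks allow background subtraction. Fomesafen also competes with substrate, so the IC50 will depend on the protoporphyrinogen concentration. That concentration is unspecified, but nothing suggests it differs enough from ordinary assay conditions to justify predicting a shift.

The expected concentration for halving the blank-corrected initial rate is therefore about 0.08 µM, with fairly high confidence that the result will fall within two- to threefold of that. Eight threefold dilutions from a final concentration of 3 µM, reaching about 0.0014 µM, will bracket it well.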